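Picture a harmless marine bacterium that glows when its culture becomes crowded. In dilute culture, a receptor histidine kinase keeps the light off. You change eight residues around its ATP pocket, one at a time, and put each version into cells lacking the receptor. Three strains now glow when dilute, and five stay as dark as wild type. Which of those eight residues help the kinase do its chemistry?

A fraction of normal kinase activity can be enough to keep cells completely dark. So your five dark strains could include badly damaged enzymes. Grow more replicates, and they will be dark again. Run a Western, and you learn how much protein is there.

You have to purify those proteins and watch them phosphorylate themselves with radioactive ATP. Sample early, while labeling is linear, subtract background, correct for protein, and divide each slope by wild type's. Call a residue unimportant only when that rate and the light are both normal.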